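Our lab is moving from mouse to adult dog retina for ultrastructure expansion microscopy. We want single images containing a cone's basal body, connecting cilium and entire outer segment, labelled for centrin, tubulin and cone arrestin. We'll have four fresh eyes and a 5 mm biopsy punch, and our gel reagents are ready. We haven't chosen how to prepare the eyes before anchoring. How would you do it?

You need structures of very different strength to survive one preparation. In any such specimen the most vulnerable part sets how much stabilisation is required, and a treatment kept minimal to favour later steps may save only the resilient parts.

The temptation here is the mouse protocol's 15 minutes in paraformaldehyde (PFA), meant to keep crosslinking from hindering expansion. In dogs it would give you good cilia and badly damaged outer segments, probably because the membrane stacks remain too loosely fixed.

Instead, take off the cornea, remove the lens and vitreous, and immerse the eyecup in 4% PFA for 3 hours, followed by 2% PFA for 24 hours. That is a working schedule, and the minimum time is unknown. It preserves outer segments better without noticeably limiting expansion or displacing ciliary proteins. Then punch, peel the retina from the pigment epithelium, and anchor overnight at 37°C in 2% acrylamide and 1.4% formaldehyde. After gelation, denature for the full 90 minutes at 95°C, and check cone shapes against an unexpanded section.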